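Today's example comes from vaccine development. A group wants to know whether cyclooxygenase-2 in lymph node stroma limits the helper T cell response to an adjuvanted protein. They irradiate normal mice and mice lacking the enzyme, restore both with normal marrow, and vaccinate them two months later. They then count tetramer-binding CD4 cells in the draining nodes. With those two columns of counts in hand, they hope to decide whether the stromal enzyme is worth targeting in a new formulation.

Establish that each kind of chimera can enlarge its nodes before you compare those columns. An inflamed node traps circulating lymphocytes, including the rare precursors you hope to expand, so your count reflects arrival as well as division, death and exit. Irradiated hosts lacking iNOS can fail at this trapping although intact knockouts swell normally, making a brake on expansion look like a requirement for it. The evidence is thin, and the proposed cause, poor vasodilation, is untested. For our enzyme, which also affects vessels, it is a possibility to check.

First, set unirradiated mice of both genotypes beside the chimeras. Ideally, give both hosts knockout marrow too, since knockout-into-knockout animals show whether the original phenotype survives transplantation. Include vaccinated and unvaccinated mice in every group.

Second, pilot the timing so that you harvest before effectors leave, and sample blood and spleen later. Always take the same nodes, recording total cells, bystander lymphocytes, and the number and frequency of specific cells.

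Third comes the step that matters most. Within each group, divide the geometric mean cellularity of vaccinated mice by that of unvaccinated mice, and repeat for bystanders alone. A ratio near one, while controls swell, means trapping failed. Compare groups through the group-by-vaccination interaction on log counts, with confidence intervals.

Only if trapping is comparable may you read specific counts as expansion. A rise in knockout hosts matching that in intact knockouts supports suppression by radioresistant cells, which include some leukocytes. Keep that comparison even when swelling is normal, because transplantation can alter responses in other ways.

If trapping fails, call the stromal contribution unresolved. Equal counts could conceal opposing effects, and percentages cannot repair unequal priming. Turn to stromal conditional deletion without irradiation, or coculture each stroma with fixed numbers of T cells and dendritic cells, remembering that culture may exaggerate suppression.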